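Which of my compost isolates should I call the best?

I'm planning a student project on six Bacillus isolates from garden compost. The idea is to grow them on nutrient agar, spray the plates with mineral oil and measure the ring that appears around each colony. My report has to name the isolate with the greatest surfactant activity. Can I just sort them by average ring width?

Best answer: Test colony extracts too before you name a winner. Among staphylococci on 1.5% tryptic soy agar, an S. epidermidis strain beats an S. aureus strain on halo size, yet loses to it on extract activity. That is with 24-hour halos and rinsed 18-hour colonies. Whether Bacillus on nutrient agar does anything similar is unsettled, so take the staphylococcal procedure as a starting point and check whether your two rankings agree.

Spot 5 µL of overnight culture on parallel plates, using three independent cultures per isolate. Spray one set at 24 hours and photograph it straight away. From unsprayed plates, take water-rinsed 18-hour colonies, suspend each isolate in 500 µL of sterile water and vortex for 10 seconds. As a handling control, also suspend unrinsed 24-hour colonies and match their optical densities.

Put 20 µL of each suspension on Parafilm M beside water and 1% SDS, and measure the diameters after one minute. A wider drop means more activity. If the order flips by more than your replicate error, report two winners and name the assay behind each.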